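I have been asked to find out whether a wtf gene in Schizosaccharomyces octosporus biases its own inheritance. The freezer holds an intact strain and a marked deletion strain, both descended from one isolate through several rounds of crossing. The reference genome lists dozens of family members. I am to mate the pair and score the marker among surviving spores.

Common descent does not assure me that the other wtf genes still match. During earlier crosses, gene conversion could have copied driver sequence into a paralog, creating an antidote that pulls transmission toward 50%. Before mating, I will rank paralogs by protein similarity, putting close antidote-only ones first, and sequence them and the target locus completely in both actual parents, using unique flanking primers. If I find driver-derived tracts, I will switch to verified stocks or delete that locus in both. The evidence is thin and comes from S. pombe, so I will compare crosses with and without any suspect.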